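Why might a real effect fail to appear in a well-run assay? A bacterial protease installed in the mitochondria of adenine-requiring yeast seems useless while adenine is plentiful. When the supply gives out and growth slows, its tagged targets disappear. Nobody knows why.

Bonds that stick a vesicle to another membrane mislead too. Bleach a spot of them and it stays dark, suggesting that they cannot move. That tests only thermal motion, however, and a swelling water blister pushes them out of its way. The cases share a pattern, in which an ability stays hidden until conditions become taxing.

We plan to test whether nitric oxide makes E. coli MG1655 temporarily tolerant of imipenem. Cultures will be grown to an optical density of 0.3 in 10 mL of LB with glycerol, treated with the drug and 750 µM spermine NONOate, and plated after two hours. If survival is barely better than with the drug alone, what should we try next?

This design samples only a well-provisioned state, where reserves can make up for whatever a treatment takes away. LB resembles the surplus adenine, and a flat survival comparison is as incomplete as the bleaching test. Nitric oxide inhibits respiration, but in broth other pathways probably maintain the proton motive force needed for killing, so tolerance is underestimated. The blister might suggest pushing harder with more donor, but here the first move is to reduce the cells' options. A dose that does little in LB can preserve most cells in minimal glucose.

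1. Keep the dose, and grow and treat exponential cells in both LB with glycerol and minimal salts with 0.4% glucose, matching density and aeration.
2. Run untreated, donor-only, drug-only and combined arms in each.
3. Include the uncoupler CCCP at about 50 µM, with and without drug, as a positive control.
4. After 15 minutes of nitric oxide, measure membrane potential with 1 µM DiSC3(5), against untreated and depolarized references.
5. Report protection by medium. If only CCCP protects, examine dose, donor decay and detoxification.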